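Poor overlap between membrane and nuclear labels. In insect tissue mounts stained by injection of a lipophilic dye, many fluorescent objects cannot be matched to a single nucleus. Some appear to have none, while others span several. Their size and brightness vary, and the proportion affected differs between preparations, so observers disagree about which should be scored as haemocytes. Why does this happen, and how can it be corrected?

Most likely the dye is labelling a mixture of single haemocytes, clusters and things that are not cells. Lipophilic dyes precipitate in saline and stain other lipid-rich material, while touching haemocytes merge into one outline. The variation between preparations points first to dye handling.

1. Dye aggregates usually give very bright, irregular objects without nuclei. Dilute the DMSO stock immediately before injection, spin briefly, use the supernatant and replace it regularly. Keep the dose and incubation time constant, and lower the concentration if specks persist.
2. Clusters give large objects with several nuclei, and projections add false overlaps with underlying tissue. Collect stacks at about 1 µm spacing and judge individual slices. Internalised dye can also appear as several puncta beside one nucleus, which should count as one cell.
3. Weak or out-of-focus nuclear staining makes real cells look empty. Counterstain again after fixation and dissection, using Hoechst at 1 to 5 µg/mL for 10 to 15 minutes. Avoid detergent, which can redistribute the membrane dye.
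4. Other tissues and debris can fluoresce or take up dye. Fat body has conspicuous droplets, and pericardial cells are large, often binucleate and lie beside the heart. Exclude these by morphology, and fix before dissecting to reduce fragments. In adult mosquitoes, flight muscle torn by dissection takes up CM-DiI and hides nearby haemocytes, and fixation may not prevent this. If that is your system, count the thorax and first abdominal segment through the dorsal cuticle before cutting.

The quickest check is to restain the nuclei in one poor preparation and take a high-magnification stack with transmitted light. Newly visible nuclei indicate a staining or focus problem, separate cell bodies indicate clusters, and bright specks with no cell body suggest precipitate. A drop of the injection mix on a slide and an uninjected specimen will reveal aggregates and autofluorescence, respectively.

For scoring, count nuclei, accepting each one that lies within a labelled cell body of haemocyte size in the same plane. Exclude objects without nuclei, record unresolvable clusters separately, and have observers agree on example images before scoring blind. If disagreement persists, validate against a haemocyte antibody or reporter line, where available.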